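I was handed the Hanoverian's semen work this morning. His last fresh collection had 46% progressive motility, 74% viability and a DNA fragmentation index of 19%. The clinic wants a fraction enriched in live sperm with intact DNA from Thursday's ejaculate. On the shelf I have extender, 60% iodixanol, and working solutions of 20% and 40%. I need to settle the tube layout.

My first thought is to stack the two working solutions and put semen on top. But where would the dead and fragmented cells go? Hardly any sperm get through 40%, so they would land beside the good ones. I could get a handsome band with little change in fragmentation and worse viability.

I need a boundary between those populations, and that lies near 30%, or 1.163 g/ml. Intact sperm mostly rise out of it, while damaged ones sink to the cushion.

So I'll make the sample itself that layer, using one part gel-free semen, one part warm extender and two parts stock. Into a 15 ml tube go 2 ml of 40%, 2 ml of sample and finally 2 ml of 20%. I'll spin for 20 minutes at 1,000 × g at room temperature, lift off the mostly malformed surface cells, and keep the 20%/30% interface.

I should allow for losing about half. These densities rest on few horses, so I'll first check fragmentation, viability, motility and morphology in all three bands against an unspun aliquot.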